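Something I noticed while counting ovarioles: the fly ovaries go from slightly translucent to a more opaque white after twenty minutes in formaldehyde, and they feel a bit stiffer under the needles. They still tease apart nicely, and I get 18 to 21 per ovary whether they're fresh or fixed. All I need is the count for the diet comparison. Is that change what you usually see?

Yes, that's normal. Formaldehyde crosslinks proteins, which firms the tissue and makes it scatter more light, so ovaries turn whiter and stiffer over about that time. It doesn't change the number of ovarioles, and your matching fresh and fixed counts bear that out. A range of 18 to 21 per ovary is also typical for well-fed Drosophila melanogaster.

Carry on with whichever preparation you find easier to tease apart, and use the same one for every diet. Fixing is handy if you want to dissect in one sitting and count later, since rinsed ovaries will keep for several days in PBS at 4°C.

For the comparison, code the tubes so that you count blind to diet. If you count both ovaries, average or sum them to give one value per female.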